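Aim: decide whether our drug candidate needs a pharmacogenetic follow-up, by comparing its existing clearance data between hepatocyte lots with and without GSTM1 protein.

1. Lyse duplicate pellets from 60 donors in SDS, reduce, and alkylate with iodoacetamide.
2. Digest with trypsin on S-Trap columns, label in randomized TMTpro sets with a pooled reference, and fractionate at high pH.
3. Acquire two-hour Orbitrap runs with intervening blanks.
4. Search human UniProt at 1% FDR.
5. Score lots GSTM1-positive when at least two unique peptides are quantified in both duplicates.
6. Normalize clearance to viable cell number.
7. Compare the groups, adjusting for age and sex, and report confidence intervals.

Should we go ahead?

GSTM1 is commonly absent because of a homozygous gene deletion, affecting roughly half of people in many populations. Sixty donors should therefore supply both groups, provided the assay can recognize true absence.

Similarity to other GST mu proteins could cause false identification, but requiring unique peptides largely addresses that. Blanks help control carryover between runs, and SDS lysis with S-Trap digestion should recover this abundant soluble enzyme well.

The harder problem arises when donors are combined. In a TMTpro set, a peptide is identified from the pooled precursor, and only its reporter ions distinguish individual lots. Randomization makes it almost certain that every set contains GSTM1-positive material. Channels from null donors can then acquire signal from co-isolated peptides, isotopic impurities in other labels and noise. Fractionation reduces this interference without eliminating it. The 1% FDR governs identification and says nothing about which channels contained the peptide.

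Neither the blanks nor the reference can correct this. Blanks contain none of the co-isolated sample material, and dividing by the pooled reference merely turns background into a small positive ratio. Duplicates would reproduce the same artifact. Many null lots could therefore have two peptides quantified in both pellets and be scored positive. The negative group could shrink or vanish, while misclassified lots would dilute a real clearance difference and encourage a mistaken decision against follow-up. Reporter intensities may well form two clusters, but the proposed rule ignores their size.

The study should proceed with one change: replace step 5 with classification by a GSTM1 copy-number PCR assay on each lot, retaining the TMT intensities as supporting evidence of expression in carriers. False-positive calls are very likely under the current rule, although their exact frequency depends on the acquisition method and signal thresholds.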